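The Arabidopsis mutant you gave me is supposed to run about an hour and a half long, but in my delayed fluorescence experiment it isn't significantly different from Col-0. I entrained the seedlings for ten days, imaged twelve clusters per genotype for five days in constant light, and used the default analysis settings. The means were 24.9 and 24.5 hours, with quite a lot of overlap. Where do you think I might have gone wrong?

You may have done nothing wrong. My best bet is that noisy period estimates are hiding the difference, since delayed fluorescence is weak and default settings often accept poor fits. Look at the confidence interval around your 0.4 hour difference. If it includes 1.5 hours, the experiment was inconclusive. If not, suspect biased fitting or your conditions.

Start by reanalysing what you have. Subtract background, drop the first 24 hours in constant light, detrend, and run FFT-NLLS in BioDare2 with an 18 to 34 hour range. Inspect every trace, exclude fits with relative amplitude error above 0.6, and count the losses per genotype. Cross-check with MESA. If the scatter shrinks and the genotypes separate, analysis was the problem.

If the rhythms are clean and still similar, conditions are the next suspect. Many period phenotypes depend on light intensity, colour, temperature and sucrose, and a shift measured by luciferase or leaf movement may be smaller in delayed fluorescence. Compare your setup with the original description of the mutant and match it. Ten days of entrainment and five of imaging are both reasonable.

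A seed mix-up is less likely, but cheap to exclude, so genotype eight or so seedlings from the packet before repeating. Mixed seed would pull each cluster towards wild type, and you would need to bulk from a confirmed homozygote.

For the repeat, use about 24 similarly sized clusters per genotype, interspersed across plates, and include a known long-period control. Unless the original conditions differ, try 22 °C, sucrose-free medium and roughly 35 µmol/m²/s of red plus blue light. Keep the delay between lights-off and exposure short and identical, because the signal decays rapidly, and image an empty plate to check for afterglow.

If the control runs long and the verified mutant doesn't, try leaf movement, which needs no transgene, before crossing in CCA1:LUC.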